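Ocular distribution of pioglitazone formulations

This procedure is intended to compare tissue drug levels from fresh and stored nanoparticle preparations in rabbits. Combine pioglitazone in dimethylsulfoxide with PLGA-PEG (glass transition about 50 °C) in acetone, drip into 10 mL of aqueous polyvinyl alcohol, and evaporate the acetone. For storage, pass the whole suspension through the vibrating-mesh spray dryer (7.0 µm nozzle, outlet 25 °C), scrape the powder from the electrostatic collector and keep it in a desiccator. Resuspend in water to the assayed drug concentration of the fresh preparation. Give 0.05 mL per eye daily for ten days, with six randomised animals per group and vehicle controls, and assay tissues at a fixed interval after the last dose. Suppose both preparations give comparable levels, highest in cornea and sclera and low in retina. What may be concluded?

My first question is whether drying could fuse the particles. The 25 °C outlet is well below the stated glass transition, although water and residual dimethylsulfoxide, which survives acetone evaporation, can soften the polymer. Substantial softening would show up as a sticky deposit that redisperses poorly. Polyvinyl alcohol helps keep particles apart, and with a recoverable powder and comparable tissue levels, I see no sign of damage large enough to impair delivery. Losses at the mesh or collector would reduce yield, but matching the assayed concentration corrects the dose.

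I also notice that the suspension is never washed, so both preparations contain any unencapsulated pioglitazone, and the tissue assay cannot tell which fraction delivered the drug. That could matter considerably for a claim that intact nanoparticles penetrate the eye. It matters little for the stated comparison, which concerns the two preparations as administered.

Could daily dosing hide a difference? A single sampling time could miss a shift in the peak or release rate, but both groups share the same interval, and a large loss of availability should still lower tissue levels. High corneal and scleral levels with little in the retina are what I would expect from eye drops.

I would conclude that the spray-dried, stored and reconstituted preparation gives ocular pioglitazone levels and distribution comparable to the fresh one under this regimen, within the precision of six animals per group. That supports spray drying for the storage period tested, though it does not establish unchanged particle structure or therapeutic retinal exposure.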